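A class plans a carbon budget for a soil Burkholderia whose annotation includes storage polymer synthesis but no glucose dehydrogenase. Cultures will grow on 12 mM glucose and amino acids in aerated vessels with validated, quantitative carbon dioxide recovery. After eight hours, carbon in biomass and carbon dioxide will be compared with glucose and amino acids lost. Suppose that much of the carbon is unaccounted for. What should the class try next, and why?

Model answer: Escaping carbon dioxide is the familiar explanation, but the validated recovery excludes it. The weaker point is that intake is obtained by difference, with all disappearance attributed to one fate. Any side route then inflates the estimate. The enzyme Sirt4 illustrates this: with a certain peptide, it breaks down some cofactor without converting the peptide, so cofactor use overstates product.

Glucose corresponds to the cofactor, and its likely side route is oxidation to extracellular gluconate. The budget would count those six carbons as consumed, making sound biomass and respiration measurements appear too low.

An absent glucose dehydrogenase annotation does not rule this out. Such cultures can lose nearly all their glucose while most of its carbon waits in the medium to be used later. The class should quantify glucose, gluconate and any 2-ketogluconate in starting medium and supernatants, by proton NMR with an internal standard, and recalculate from their sum. If 2 mM glucose and 7 mM gluconate remained, sugar carbon consumed would be 6 × (12 − 9), or 18 mmol/L, instead of 60.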